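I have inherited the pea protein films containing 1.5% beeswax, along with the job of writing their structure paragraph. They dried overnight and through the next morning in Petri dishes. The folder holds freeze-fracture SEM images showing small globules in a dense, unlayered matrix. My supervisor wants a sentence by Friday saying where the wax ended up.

I am tempted to write "dispersed", but those globules prove only that some wax stayed inside. SEM mostly shows fracture relief, so waxy layers could merge invisibly with the protein. I'll recast under identical conditions, adding Sudan III to the wax before emulsifying, and examine cross-sections by differential interference contrast at about 200× beside a wax-free control. I'll also image both faces by SEM, since wax can collect underneath too. Stained bands plus globules will mean partly stratified. I'll write "dispersed" only if color spans the thickness and both surfaces agree.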